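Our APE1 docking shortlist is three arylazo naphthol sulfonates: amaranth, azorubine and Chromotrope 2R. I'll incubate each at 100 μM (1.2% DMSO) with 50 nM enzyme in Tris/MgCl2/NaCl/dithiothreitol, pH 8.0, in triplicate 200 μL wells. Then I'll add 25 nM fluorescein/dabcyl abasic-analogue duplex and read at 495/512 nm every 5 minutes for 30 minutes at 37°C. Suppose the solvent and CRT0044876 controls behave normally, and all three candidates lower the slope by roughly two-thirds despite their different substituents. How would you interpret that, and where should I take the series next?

All three candidates are intensely red azo dyes, with broad absorption maxima around 510 to 520 nm. They therefore absorb both the 495 nm excitation and the 512 nm emission. Taking a rough extinction coefficient of 20,000 per molar per centimetre and a 0.6 cm depth for 200 μL in a 96-well plate, 100 μM gives an absorbance of about 1 or more at each wavelength. A two-thirds loss of signal needs only about 0.5 absorbance units summed over the effective incoming and outgoing paths. The exact loss depends on the reader's geometry, but this inner filter effect is ample to explain the whole result.

Measuring a slope does not remove it, because each increment of fluorescent product is dimmed by the same factor. The solvent and CRT0044876 controls show that the enzyme and assay work, but neither reproduces this absorption. Similar effects despite different substituents also fit the shared chromophore.

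Real inhibition remains possible, since sulfonated aromatics can occupy a cationic DNA-binding surface. However, substantial inhibition on top of the expected attenuation should leave considerably less than a third of the control slope.

The likeliest reading is therefore optical interference, and these data support neither APE1 inhibition nor a shared pharmacophore. Analogue work should wait. The next step is to cleave the duplex to completion, add each dye at 100 μM with matched volume and DMSO, and read immediately. An instant fall of about two-thirds relative to solvent would account for the apparent activity. Product standard curves containing each dye can then convert the slopes to true rates. Cleavage should also be measured by denaturing gel, which separates dye from DNA, with enzyme lowered well below 50 nM to keep conversion partial, since excess APE1 can consume 25 nM substrate very quickly. Only compounds showing dose-dependent inhibition there merit selectivity testing; otherwise, the series should be dropped.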